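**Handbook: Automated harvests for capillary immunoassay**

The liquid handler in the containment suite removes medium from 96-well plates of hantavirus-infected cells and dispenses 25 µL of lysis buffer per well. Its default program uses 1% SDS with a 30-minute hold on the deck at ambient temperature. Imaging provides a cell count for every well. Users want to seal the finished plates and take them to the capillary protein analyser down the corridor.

This program puts SDS on whole infected cells without heating them. Expect infectivity to remain, however well the buffer destroys free virus.

1. Trial 0.5% NP-40 for 30 minutes, because this milder detergent can succeed where SDS fails. The evidence is limited and does not establish performance on a robot.
2. Test the complete buffer on replicate infected wells with the highest counts and smallest delivered volume, because approval must cover the worst well.
3. Dilute and ultrafilter twice at 100 kDa, so that detergent does not kill the indicator cells.
4. Process saline-treated infected wells identically, and spike a little virus into processed uninfected lysate. Both must grow, showing that survivors would be recovered and detected.
5. Grow the retained material on fresh cells for at least 7–9 days, then run immunostained plaque assays on the supernatants, because infection is rarely visible.
6. Reject the program if any treated well is positive, since that shows live virus remained. Plates leave only after a pass and biosafety sign-off.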